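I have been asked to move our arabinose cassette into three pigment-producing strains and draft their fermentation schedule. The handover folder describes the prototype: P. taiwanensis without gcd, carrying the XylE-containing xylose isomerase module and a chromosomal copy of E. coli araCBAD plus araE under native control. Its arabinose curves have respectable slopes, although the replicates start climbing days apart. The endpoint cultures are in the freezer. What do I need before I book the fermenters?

First I should rebuild the unevolved prototype without araE and its promoter. Even one copy can hinder arabinose growth in this background, where araCBAD alone works well. Those slopes may belong to mutants, so my schedule would describe cells I never built. Boosting uptake could deepen the problem.

I'll also retest colonies from separate endpoint cultures and sequence the fast ones, looking for repeatedly broken genes. Other labs report mixed outcomes, so I need my own confirmation. Transfer and scheduling can proceed once the rebuild matches those isolates in both lag and rate.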